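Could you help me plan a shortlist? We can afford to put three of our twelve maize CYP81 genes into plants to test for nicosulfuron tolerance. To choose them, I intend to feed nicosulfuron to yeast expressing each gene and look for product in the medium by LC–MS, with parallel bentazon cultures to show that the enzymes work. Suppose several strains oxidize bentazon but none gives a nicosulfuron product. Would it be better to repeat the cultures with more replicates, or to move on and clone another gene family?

Keep these twelve genes and assay their microsomes before spending anything on either option. Yeast expressing maize CYP81A9 or CYP81A16 can oxidize bentazon and show no nicosulfuron product in the medium, while their microsomes hydroxylate nicosulfuron. Poor uptake is one possible reason, but the cause is unsettled. More replicates could simply repeat the miss, and moving on could cost you the gene you want.

1. Prepare microsomes from each candidate, an empty-vector strain and a CYP81A9 strain. CYP81A9 on nicosulfuron is your positive control, since bentazon turnover cannot vouch for a different substrate.
2. Mix 250 µg of microsomal protein with 200 µM nicosulfuron in 100 µL of 50 mM Tris-HCl, pH 7.5.
3. Add NADPH to 1 mM, leaving it out of a matching set of tubes. Incubate at 28 °C for 20 minutes, or up to 120 minutes if needed.
4. Stop with one volume of acetonitrile:hydrochloric acid (99:1) and inject 5 µL. In positive mode, look for the parent at m/z 411 and the hydroxylated product at 427.
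5. Accept the assay if CYP81A9 gives clear product and the empty-vector and no-NADPH tubes do not. Blank candidates are then below its detection limit.
6. If you cannot validate it, retest the blanks with 25 µM herbicide in 1 mL of induced culture for 24 hours at 30 °C, against empty vector. Where both formats fail, check substrate stability and cell extracts before recording no activity detected.

If more than three genes are positive, compare their microsomal rates per amount of P450. An active preparation can lack the carbon monoxide peak at 450 nm. In that case, measure a unique tryptic peptide against an isotope-labeled standard, bearing in mind that this counts inactive protein too.

Choose the genes for your plant tolerance tests from the validated microsomal results.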